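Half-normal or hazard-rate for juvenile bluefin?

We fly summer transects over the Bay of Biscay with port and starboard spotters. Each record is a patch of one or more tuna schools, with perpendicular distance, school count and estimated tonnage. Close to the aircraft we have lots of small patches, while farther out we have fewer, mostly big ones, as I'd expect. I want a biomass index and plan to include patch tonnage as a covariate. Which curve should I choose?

Best answer: Possibly neither. Your two spotters may each log part of a patch under the aircraft, yet call a similar distant patch one sighting. That produces your pattern without any extra fish being missed. Either curve would then inflate biomass, even with your covariate.

Before fitting, graph summed schools and summed tonnes in equally wide distance bins, because regrouping changes neither sum. Where both are flat, use a strip transect, with index = tonnes inside the strip/(2 × half-width × length searched). If the sums also fall, tighten the strip or fit a curve, ideally to individual schools.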